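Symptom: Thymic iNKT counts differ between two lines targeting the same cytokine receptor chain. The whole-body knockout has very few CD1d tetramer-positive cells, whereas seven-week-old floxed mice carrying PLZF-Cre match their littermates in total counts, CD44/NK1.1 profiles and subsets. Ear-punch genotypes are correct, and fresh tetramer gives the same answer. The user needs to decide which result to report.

Likely cause: Both results may be right. PLZF-Cre can excise gradually and incompletely, and receptor made beforehand can carry cells through the step that needs it. Ear genotyping reveals none of this.

Action: Sort stages 0 to 3 and quantify excision, or read a reporter in the floxed allele. Above all, stain the receptor at each stage and calculate (deleted − background) / (stage-matched control − background) from fluorescence intensities. The lines should be expected to agree only if most cells become receptor-negative before the dependent step.

Within each thymus, a deleted fraction that declines with maturity points to selection for escapees, while an increase points to continuing, tolerated excision. Test cytokine responsiveness and a downstream target, remembering that a target can drop without cells dying. If loss comes late, validate CD4-Cre as an alternative, allowing for its effects on regulatory T cells.

Reporting: Present both lines, and state that development tolerates the measured reduction. Remaining receptor leaves continued signalling and an earlier requirement unresolved. The whole-body defect alone does not establish a cell-intrinsic role.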